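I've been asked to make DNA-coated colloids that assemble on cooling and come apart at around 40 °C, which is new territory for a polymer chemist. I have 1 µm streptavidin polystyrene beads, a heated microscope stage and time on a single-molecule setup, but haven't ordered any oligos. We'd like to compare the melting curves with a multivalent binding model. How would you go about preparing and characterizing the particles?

I'd make two bead populations with complementary sticky ends of 7 to 9 bases. Order HPLC-purified biotinylated strands with 30 to 50 base poly-T spacers, plus a spacer-only strand.

Incubate beads with fivefold excess DNA over binding capacity for an hour, then wash thoroughly. Mix both populations in phosphate buffer with 100 mM NaCl and 0.1% Pluronic F127, in a sealed, passivated chamber. Either population alone should stay dispersed.

Record the singlet fraction in 0.5 °C steps, equilibrating and measuring sample temperature in both directions, since the transition spans only a degree or two. Tune toward 40 °C with salt or spacer-only dilution, staying below about 55 °C to protect the attachment.

Your model needs accessible strand density, which can fall far below nominal capacity, at least for strands hybridized to biotinylated linkers. Measure yours by calibrated flow cytometry with a complementary probe or, below about 2,000 sites per µm², by DNA-PAINT. Count binding events over whole beads and convert to sites with a kinetic simulation, using the same on-rate in your model.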